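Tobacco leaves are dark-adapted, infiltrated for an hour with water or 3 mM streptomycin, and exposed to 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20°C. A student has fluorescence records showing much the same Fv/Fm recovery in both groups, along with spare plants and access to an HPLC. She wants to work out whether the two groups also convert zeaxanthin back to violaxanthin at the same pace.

Begin with what produces each signal. Strong light drives violaxanthin (V) through antheraxanthin (A) to zeaxanthin (Z). In weak light, zeaxanthin epoxidase (ZEP) reverses this. Z has lost both epoxide groups and A has lost one, so the percentage removed is

DEPS = 100 × (Z + 0.5A)/(V + A + Z).

Fv/Fm reports something else, the maximum efficiency of photosystem II (PSII). Matching Fv/Fm would imply matching epoxidation only if streptomycin could influence ZEP solely by worsening photoinhibition. That sounds reasonable for a nuclear-encoded enzyme, but streptomycin can slow epidoxation while Fv/Fm looks the same. The pigments therefore need their own time course in each group, and the procedure follows from this.

1. The amount remaining depends on the amount formed, so repeat the treatment and sample before exposure, at its end and through four hours of recovery.
2. ZEP needs light for full activity, so recover the leaves at 10–20 µmol photons m⁻² s⁻¹.
3. Leaves vary, so read Fv/Fm after five minutes of darkness and freeze that same tissue for HPLC.
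4. Epoxidation lowers DEPS, so a slower fall from a similar peak indicates less epoxidation. Use pilot variance to choose replication that resolves roughly ten percentage points.
5. Poor uptake could hide the effect, so confirm that treated leaves cannot restore Fv/Fm over 16 hours after severe stress, such as eight hours at 2,000 µmol photons m⁻² s⁻¹ and 4°C.
6. Slowing does not establish direct inhibition, so add streptomycin to thylakoids from preilluminated leaves and follow epoxidation. Expect no inhibition there.
7. Slowing does not establish degradation either, so immunoblot ZEP and D1, with PsbS and the large Rubisco subunit as controls. Use total extracts, since much ZEP can be stromal.

Support for the mild-stress effect is limited, and ZEP loss is established only for severe, cold stress. Blocked PSII repair remains a proposed cause.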